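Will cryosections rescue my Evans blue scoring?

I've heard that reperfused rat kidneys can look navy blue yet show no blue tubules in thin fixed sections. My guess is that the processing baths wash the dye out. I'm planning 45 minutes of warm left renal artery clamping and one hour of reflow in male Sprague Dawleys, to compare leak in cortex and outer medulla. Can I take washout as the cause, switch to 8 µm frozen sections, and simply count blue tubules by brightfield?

**Best answer**

A quick count could lead you to report two intact zones when both are full of albumin. The effect you heard about is real, but washout is only a possible cause. The short light path through a section is another, and your cryosections would still be thin. Some albumin may also enter tubules before you inject the dye. Gross and microscopic views differ in thickness, processing and imaging, so their disagreement doesn't single out an explanation.

I would proceed this way.

1. Give the dye intravenously about five minutes before release, using 50 mg/kg in 1 mL of saline. Weigh, halve and photograph both kidneys to document gross leak.

2. Test your idea on adjacent frozen sections from a blue kidney and the unclamped one. Keep one section unstained, stain one for albumin, and omit the primary antibody on another. Frozen-section dye counts earn your trust only by matching the specific albumin signal.

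3. Fix tissue for the main analysis. Quench endogenous peroxidase, then try rabbit monoclonal anti-albumin overnight at 4 °C, diluted 1:1000 in 10% goat serum. Follow with 50 minutes in 1:400 peroxidase-conjugated secondary, five minutes in diaminobenzidine (DAB) and one minute in hematoxylin.

4. Include injured sections with no primary and with DAB only, since hemoglobin generates brown without antibody.

5. With satisfactory controls, begin by comparing the percentage of cortical and outer medullary tubules showing brown lumens or diffuse cytoplasmic stain. Skip the small absorption droplets and lightly stained vessels that you will also see in uninjured tissue.

The antibody approach is workable, though it hasn't been shown to beat dye on matched sections, and it won't reveal the timing or route of entry. Build the study on albumin staining, and treat your cryosection idea as a side test.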